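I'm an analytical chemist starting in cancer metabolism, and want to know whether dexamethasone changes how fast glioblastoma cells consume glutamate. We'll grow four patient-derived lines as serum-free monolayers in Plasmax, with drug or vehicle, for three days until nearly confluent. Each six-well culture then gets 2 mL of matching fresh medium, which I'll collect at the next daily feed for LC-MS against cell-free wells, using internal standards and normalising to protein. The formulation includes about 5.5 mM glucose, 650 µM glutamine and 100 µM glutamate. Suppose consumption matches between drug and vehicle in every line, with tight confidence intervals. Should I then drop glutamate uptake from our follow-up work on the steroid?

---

Whether a match means equal rates depends on what else could make the numbers agree. Cell-free wells account for evaporation and chemical changes in the medium, internal standards handle ion suppression, and protein normalisation largely covers any steroid effect on growth. Three days should also be enough for a transcriptional response.

Now consider the supply. Two millilitres at 100 µM contains only 200 nmol of glutamate, and you collect after about 24 hours. A nearly confluent well holds something like half a million to a million cells, which would need to remove only about 8 nmol per hour between them to empty it. That is quite plausible for glial cells with high-affinity glutamate transporters, though not every lab finds such depletion in cultures like yours. Glucose, at 11 µmol per well, is far more plentiful, so the cultures could look healthy after the glutamate has gone. Some glioblastoma lines release glutamate instead, but your scenario has net consumption.

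If both arms exhaust it, or reach the same low plateau, one could finish in six hours and the other in eighteen, and you would calculate the same consumption given similar protein. The intervals would be tight because you had essentially measured what you pipetted in. A real difference is also credible, since dexamethasone can induce glutamine synthetase, which uses glutamate.

So no, I wouldn't drop uptake on that result alone. I can't know your lines' rates, but depletion seems likely enough to undermine the null. Take small aliquots at roughly 0, 1, 2, 4, 8 and 24 hours after the feed, and compare volume-corrected slopes over the period when most of the glutamate remains. If those also match, you can reasonably set net glutamate consumption aside under these conditions.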